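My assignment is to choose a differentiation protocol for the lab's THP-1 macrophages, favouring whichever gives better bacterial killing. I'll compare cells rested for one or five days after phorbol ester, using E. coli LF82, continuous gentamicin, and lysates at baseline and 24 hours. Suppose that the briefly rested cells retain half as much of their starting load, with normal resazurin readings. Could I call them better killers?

I'd be converting an amount left over into the speed of one process. That fails when another route of removal varies too. I remember that a tag on newly deposited DNA-packaging proteins barely accumulates at repair sites in yeast, probably because it is erased so fast. Its scarcity says little about delivery.

My second route is live exit into gentamicin. If briefly rested cells eject more bacteria, the antibiotic's work will be credited to them, and I could select the leakier macrophages. I don't know that resting affects release, but a normal well-wide viability reading can't exclude it.

So I could claim only lower retention, since escape looks like clearance here. For both protocols I'll wash twice, leave antibiotic out for the final two hours, and plate all the supernatant as well as the lysate. I'll also check microscopically for division in that medium, which optical density could miss, and shorten the window if division begins within it.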